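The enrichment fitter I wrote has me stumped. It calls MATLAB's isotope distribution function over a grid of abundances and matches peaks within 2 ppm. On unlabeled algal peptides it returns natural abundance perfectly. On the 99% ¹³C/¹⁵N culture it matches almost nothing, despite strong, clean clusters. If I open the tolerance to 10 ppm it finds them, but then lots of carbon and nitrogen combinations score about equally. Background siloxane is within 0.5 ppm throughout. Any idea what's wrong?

My best bet is that the calculated heavy masses are slightly wrong. With only its abundances changed, MATLAB's isotopicdist can misplace peptide peaks by several ppm near full enrichment, probably because its Fourier settings and mass reference are designed for natural abundance. That would explain why the unlabeled peptides fit, and your siloxane makes calibration an unlikely culprit.

The quickest test is to calculate one known peptide's fully labeled mass by hand. Take the light monoisotopic mass, add 1.00335484 per carbon and 0.99703489 per nitrogen, and use 1.00727647 per proton. Compare that with both the function's output and the observed peak, which should be at or near the top of the cluster.

1. If the data agree with your calculation but the function doesn't, replace it with a direct centroid calculator such as emass. A finer or wider grid may not cure the error, and a fixed correction isn't safe. You can also convolve binomial distributions for carbon and nitrogen with the natural H, O and S patterns, or use IsoSpec. At 100% enrichment, the replacement should match your hand calculation well within 1 ppm.
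2. If the error persists, inspect your isotope masses for rounding or errors, and check that your code isn't applying one fixed isotope spacing. Substitute full-precision values.
3. If the fully labeled peak matches but the lower ones don't, you may be comparing fine structure with merged experimental peaks. Merge the predictions at your actual resolution before matching.

If all the predictions miss, recheck the formula, remembering that carbamidomethyl groups stay unlabeled.

The ties at 10 ppm are expected. Losing a ¹³C and losing a ¹⁵N differ by only 6.3 mDa, so the envelope mostly reports the total number of light atoms. Once the masses are fixed, tighten to 1 ppm, since even 2 ppm can let wrong combinations fit well. Count unmatched predicted peaks as zero observed intensity, fit many large, intense peptides jointly, and look for one compact minimum. If you can't hold 1 ppm, determine one enrichment independently and fit the other. For that, or as a cross-check, use immonium ions or other small fragments, where the Orbitrap or another high-resolution analyzer can resolve that split.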